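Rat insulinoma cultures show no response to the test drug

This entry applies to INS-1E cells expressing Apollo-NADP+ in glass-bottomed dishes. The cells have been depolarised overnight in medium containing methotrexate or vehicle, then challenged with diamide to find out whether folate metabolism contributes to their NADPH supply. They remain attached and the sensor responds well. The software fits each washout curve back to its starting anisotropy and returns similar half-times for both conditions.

Repeat the experiment with the stress at full length and methotrexate present for only the last hour, then measure where recovery ends.

Overnight methotrexate may do two things. Besides blocking folate cycling, it can inhibit NAD kinase and so may stop stressed cells accumulating additional NADP+. Late dosing lets that pool form first, then exposes the cells' difficulty in reducing it. Cutting the stress short risks losing the adaptation altogether.

1. Establish the schedule for your cells and stressor. The zebrafish schedule is eight hours of stress, with 50 µM methotrexate in the last hour. Do not assume that it transfers unchanged. Pilot it alongside your overnight duration and estimate the deficit.
2. Add methotrexate or vehicle without removing the stressor, staggering dishes so that exposure times match.
3. Retain a continuous methotrexate group. Add unstressed dishes with and without the drug, and stressed dishes given UK5099 for the final hour, starting from 200 µM, as a control for slower recovery.
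4. Acquire five minutes of baseline, five of diamide and ten of washout. Start from 10 mM diamide and adjust until oxidation levels off and unstressed cells recover within about five minutes.
5. Turn off the return-to-baseline constraint, which confuses partial recovery with slow recovery. Fit each phase on its own.
6. Compute r(20 min) − r(5 min), with r as anisotropy. Take half-time as the time needed to complete half of the rise that each trace actually makes.
7. Rule out artefacts by comparing absolute baselines and the size and speed of the diamide response. An unresponsive sensor variant should not move.

Folate dependence should appear as a more negative shift in stressed, late-dosed cells, even with an unchanged half-time. Support for this comes from drugs, so repeat with LY345899, and quantify NADP pools before naming NAD kinase as the cause.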